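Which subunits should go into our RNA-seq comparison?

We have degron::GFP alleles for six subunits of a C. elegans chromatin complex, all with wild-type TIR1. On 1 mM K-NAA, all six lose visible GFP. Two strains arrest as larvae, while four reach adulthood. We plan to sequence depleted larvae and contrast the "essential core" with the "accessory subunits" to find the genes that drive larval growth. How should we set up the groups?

Settle the membership of that accessory group before paying for libraries. A strain that reaches adulthood on K-NAA can arrest on IAA, and equally good GFP loss does not imply equal phenotypes. If a required subunit lands in the wrong group, your contrast could hide the very genes you want.

Plate all six strains and the TIR1-only parent separately on 4 mM IAA, its matched ethanol control, 4 mM K-NAA, and plain medium. Use 4 mM because some phenotypes emerge only at the higher IAA dose. Follow at least 100 synchronized animals per condition daily through day four, noting arrest stage and adult gonad defects. Verify depletion in several tissues after at least two hours.

Classify a subunit as required if either auxin reproducibly arrests it while controls stay healthy. Reserve the comparison group for strains that deplete and develop normally on both, ideally confirmed with null alleles. Keep those with abnormal gonads apart.

Then sequence with auxin treatment matched across groups. Your original split may survive, since nobody knows how often the compounds disagree, but neither is reliably stronger.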